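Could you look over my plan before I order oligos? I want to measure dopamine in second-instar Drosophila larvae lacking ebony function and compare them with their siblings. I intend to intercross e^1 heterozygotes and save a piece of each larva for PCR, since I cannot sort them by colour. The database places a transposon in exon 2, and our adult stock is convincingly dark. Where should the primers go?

Choose the allele first, and make it e^11. The annotated e^1 site can amplify at wild-type size even in dark flies, which would hide your mutants among their siblings. Experience varies among laboratories, so check your homozygous adults before relying on that site.

In e^11, find the deletion of about 500 bp and put primers outside both ends. Design for 900 bp in wild type, giving about 400 bp in mutants, and confirm that known heterozygotes show both. Ebony protein is undetectable in this allele, so do not reject it for its elevated mRNA.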